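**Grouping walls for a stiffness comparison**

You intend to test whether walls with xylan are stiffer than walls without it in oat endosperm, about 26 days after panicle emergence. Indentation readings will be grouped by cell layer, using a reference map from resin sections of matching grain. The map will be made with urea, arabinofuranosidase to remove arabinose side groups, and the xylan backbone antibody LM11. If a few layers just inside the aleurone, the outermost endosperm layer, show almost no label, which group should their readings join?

The telling detail is the position of those layers in a map prepared without alkali. In oat of this age, the three to four layers next to the aleurone are nearly blank after arabinofuranosidase, yet LM11 labels them strongly after NaOH. Using them as the negative group would compare two sets of walls that both contain xylan.

**Remake the reference map with NaOH before grouping any readings.**

1. Set aside four adjacent sections solely for labeling, since chemical treatment can alter wall mechanics.
2. Apply 2 M urea for 30 minutes and wash it out fully with phosphate-buffered saline (PBS). Urea alone does not recover the missing layers.
3. Incubate two sections in 0.05 M NaOH for 90 minutes at room temperature. Alongside them, keep one in PBS and treat one for an hour with arabinofuranosidase at 1 mg/mL in PBS.
4. Wash all four to neutral pH. Give one NaOH section an hour in xylanase at 1 mg/mL to digest its xylan, and rinse it.
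5. Block with 1% bovine serum albumin in PBS for 30 minutes.
6. Leave LM11, diluted in blocker, on the sections for a minimum of one hour at room temperature and then overnight at 4 °C.
7. Wash, detect with a labeled secondary antibody, and use one set of acquisition settings throughout.

**Interpret the new map by location.** Do not substitute a plot of stiffness against brightness, as it has yet to be settled whether NaOH reveals all the xylan or removes a portion. Labeling that withstands xylanase needs a specificity check before use. Walls that are blank under every treatment can serve as a xylan-free group only after chemical confirmation.

When the band appears with NaOH and disappears with xylanase, put its readings in the xylan-containing group. If no negative group remains, recast the analysis as a comparison of stiffness between cell layers.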